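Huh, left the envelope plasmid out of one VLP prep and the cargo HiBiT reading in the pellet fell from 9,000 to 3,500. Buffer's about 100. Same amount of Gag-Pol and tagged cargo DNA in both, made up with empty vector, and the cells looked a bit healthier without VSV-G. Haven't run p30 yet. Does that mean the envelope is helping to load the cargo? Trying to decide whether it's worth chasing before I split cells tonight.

Probably not, or at least this doesn't show it. Untagged MMLV/VSV-G particles can give lytic signal that buffer won't reveal, so readings this low could be largely background. Whether VSV-G itself contributes to that is uncertain.

VSV-G also drives release of vesicles that can carry cargo and pellet alongside VLPs, and its toxicity adds cell debris, which fits the healthier cells without it. Particle yield could differ, and 2.6-fold from one pair of preps could partly be transfection or pellet recovery.

I'd split the cells as usual tonight and run p30 on both existing pellets before making more. If p30 fell by a similar factor, signal per particle is unchanged. Save some producer lysate, if available, to check cargo expression.

If HiBiT per p30 is still higher with VSV-G, repeat alongside untagged cargo preps with and without envelope, and subtract each one's reading at matched p30. Include a condition containing VSV-G and tagged cargo but no Gag-Pol. A strong pellet signal there points to vesicles or debris. I'd only chase loading if the tagged preps clearly exceed the untagged ones and these controls can't explain the gap.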